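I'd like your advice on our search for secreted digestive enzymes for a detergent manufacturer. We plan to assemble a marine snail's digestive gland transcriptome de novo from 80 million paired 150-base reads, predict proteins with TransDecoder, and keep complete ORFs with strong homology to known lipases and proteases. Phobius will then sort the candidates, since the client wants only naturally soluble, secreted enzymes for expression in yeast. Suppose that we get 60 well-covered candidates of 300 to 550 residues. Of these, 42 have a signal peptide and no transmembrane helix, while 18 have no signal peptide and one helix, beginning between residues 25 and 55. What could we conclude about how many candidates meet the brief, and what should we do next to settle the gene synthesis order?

It's tempting to say that 42 qualify and 18 are membrane-anchored, but we should consider what Phobius was given. Good coverage and strong homology make wholesale misassembly unlikely, and simple truncation fits poorly with complete ORFs that still have a hydrophobic segment near the front.

However, "complete" only means that TransDecoder found a start and a stop. It tends to favour the longest ORF, so it can choose an in-frame ATG upstream of the real start. That would add a spurious leader and push an ordinary signal peptide inward, where Phobius could call it a transmembrane helix. Having all 18 helices begin at residues 25 to 55 fits that explanation, and neither coverage nor catalytic-domain homology excludes it.

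Could they be real anchors? Certainly, since type II membrane proteases have just this layout. We can distinguish the possibilities by looking for a downstream methionine shortly before the helix that yields a convincing signal peptide with a cleavage site. Trimming can also make a true anchor look cleavable, so we'd want that start to agree with secreted homologues.

The 42 aren't guaranteed either. A signal peptide gets a protein into the ER, but it may stay there, acquire a GPI anchor or go to lysosomes, which are plentiful in digestive glands.

So we have 42 provisional candidates and 18 unresolved ones, and we should hold the order for a quick start-site review. We'd rerun Phobius and SignalP from each plausible downstream methionine in the 18, rescuing those supported by both cleavage prediction and homologue alignment. Before ordering from the combined set, we'd screen it for ER-retention signals, GPI signals and clear lysosomal orthology.

We can reasonably expect to rescue some of the 18, possibly many, but the number is uncertain, and even the final list will represent predicted secretion.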